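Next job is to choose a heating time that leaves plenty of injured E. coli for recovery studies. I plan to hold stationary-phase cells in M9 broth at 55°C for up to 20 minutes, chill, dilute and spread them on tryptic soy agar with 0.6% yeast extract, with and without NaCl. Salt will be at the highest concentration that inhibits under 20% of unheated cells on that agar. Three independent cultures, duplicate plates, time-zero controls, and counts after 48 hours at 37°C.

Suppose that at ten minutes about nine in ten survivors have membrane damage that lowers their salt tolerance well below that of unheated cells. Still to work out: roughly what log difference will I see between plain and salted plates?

I should see a difference of about one log at ten minutes. Plain agar will recover both injured and uninjured survivors, while salted agar will recover mainly the uninjured tenth. The ratio is therefore about ten to one, so a plain count of 10⁶ CFU/ml, for example, would go with a salted count near 10⁵ CFU/ml.

Tryptic soy agar with yeast extract does supply betaine and other osmoprotectants, which raises the question of whether injured cells could use them to grow through the salt. That would matter if I had borrowed a salt concentration from a minimal medium. Here the concentration is set on the same rich agar, so the protection is already included in the calibration, and the salt will be near the limit that healthy cells tolerate with that help. Cells whose tolerance is well below that limit will still fail to form colonies.

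The salt's small effect on healthy cells barely changes the estimate. Even at the full 20% inhibition, the salted count would be 8% of the plain count instead of 10%, giving 1.1 logs. Subtracting the time-zero difference between the two agars removes that contribution. Cells killed outright appear on neither plate, so they lower both counts without widening the gap.

With three cultures and duplicate plates, a tenfold difference should stand well clear of ordinary plating scatter of roughly 0.1–0.2 log. I will plate neighbouring dilutions, since the countable salted plates should be about one tenfold step less dilute than the plain ones, and calculate the difference for each culture before averaging.

A corrected gap of one log corresponds to 90% injury among survivors. Ten minutes is therefore a suitable heating time for the recovery work, with the plain count telling me how much culture to heat for the number of cells I need.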